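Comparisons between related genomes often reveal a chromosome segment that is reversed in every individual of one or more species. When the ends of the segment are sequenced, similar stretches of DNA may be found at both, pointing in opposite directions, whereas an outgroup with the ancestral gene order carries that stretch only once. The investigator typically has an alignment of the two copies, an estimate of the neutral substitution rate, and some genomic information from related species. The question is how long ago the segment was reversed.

The differences between the copies measure time since duplication, which need not be time since inversion. When staggered breaks are repaired, both events happen together. But a gene can also duplicate in tandem long before an inversion separates the pair and flips one member. The final layouts look alike, and an outgroup that branched before the duplication has one copy in either case. Choosing the history with fewer events is unsafe, because breaks between existing duplicates are not rare enough to ignore.

Begin with a dated species tree, and mark every species that has the inversion. It arose before the last common ancestor of these carriers and after their separation from the closest noncarriers. This interval is your main protection against a misleading clock.

Then compare the two ends with one another and with the ancestral arrangement, noncoding DNA included. Staggered breaks copy an arbitrary piece of chromosome, so they often leave shared intergenic DNA and broken or decayed genes. A pair of whole genes, particularly from a tandem family, suggests prior duplication. Test that possibility with a gene tree containing nearby family members and outgroup sequences. Finding the copies side by side in a closer uninverted species strongly supports it.

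Now compute T = K/(2r) from the corrected divergence per site, K, and the neutral rate per lineage, r. In Drosophila, r is about 0.011 per site per million years. Measure K at synonymous sites in intact genes or noncoding sites in duplicated segments. Flanking transposons have their own histories and are unsuitable.

Assign T to the inversion when the structure points to staggered breaks and the estimate, with its uncertainty, agrees with the interval. When T is clearly older, give the interval for the inversion and T for the duplication. When neither an interval nor structural evidence is available, state that the inversion is no older than approximately T.

Even this ceiling fails if gene conversion continued after inversion, while ancestral polymorphism can put the true origin before the interval. Confusing the two events can cause a roughly twofold error, but the evidence is too sparse to say how often, so check each inversion individually.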